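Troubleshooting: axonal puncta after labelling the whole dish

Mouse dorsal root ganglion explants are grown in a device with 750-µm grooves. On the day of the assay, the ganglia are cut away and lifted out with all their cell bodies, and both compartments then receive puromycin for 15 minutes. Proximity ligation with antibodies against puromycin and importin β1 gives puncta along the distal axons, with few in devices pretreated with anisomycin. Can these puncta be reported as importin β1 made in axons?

Yes, subject to the usual specificity checks. Labelling both compartments is a problem when axons are still attached to their cell bodies. Puromycin given only to cell bodies can produce axonal signal across 750-µm grooves within 15 minutes, so intact cultures need axon-only labelling and a check for crossover in each direction. Here, the ganglia were removed before puromycin was added. No cell body was present to supply labelled protein, and protein delivered before the cut carries no puromycin. The ordinary analysis is therefore appropriate.

1. Keep the pulse and the interval after cutting the same in every device, and fix immediately after labelling.
2. Use a tubulin counterstain to select continuous, healthy axons at matched distances from the grooves. Exclude fragmented axons and regions overlapping non-neuronal cells.
3. Count puncta within the tubulin mask at one fixed threshold, and divide by the mask area. Call this density A.
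4. Measure the anisomycin-pretreated devices in the same way to obtain the background density, B.
5. Calculate A − B for each independent culture, and use cultures as the replicates when testing whether A exceeds B.
6. Confirm the identity of the signal, if this antibody pair has not been validated. Apply siRNA against importin β1 to the axonal compartment for about 24 hours before cutting and labelling. Puncta should decrease relative to a non-targeting siRNA.

If A consistently exceeds B and the signal is specific, report that isolated axons synthesise importin β1. There is no need to add a somatic labelling condition or repeat the pulse in one compartment. State that the axons were severed, since injury can change translation, and avoid treating each punctum as an exact translation site, since labelled chains leave ribosomes.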